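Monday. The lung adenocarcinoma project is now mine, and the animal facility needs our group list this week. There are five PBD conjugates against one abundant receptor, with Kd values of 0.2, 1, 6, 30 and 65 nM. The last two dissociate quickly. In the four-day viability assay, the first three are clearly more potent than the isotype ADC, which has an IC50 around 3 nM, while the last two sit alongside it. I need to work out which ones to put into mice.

Each of these curves comes from two routes to cell death added together. One is uptake through the receptor, and the other is pinocytosis or free payload. With a PBD, the second route kills at low concentrations, and targeting only shows if the antibody engages before that happens.

I can estimate engagement with C/(C + Kd), putting in the isotype IC50 for C. At 3 nM, my tightest binder reaches 94%, while the two weakest reach 9% and 4%, ignoring avidity. So this assay could hardly have shown them working. Even asking for a slight edge over isotype might cost me the winner, because in tumors tight binders tend to stick beside vessels and get cleared through the receptor.

My entry test will therefore be internalization plus specific cell binding after conjugation, titrated up to about 1 µM. I'll also reject poor preparations. Everything that passes goes in. If cages are short, I'll give up one of the two tightest before losing the weak end, and keep different epitopes. The viability data, with an antigen-negative line added, will document payload sensitivity and background.

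In mice I need equimolar doses, matched drug loading and an isotype ADC group to show target dependence. A generous dose may flatten every tumor, so I'll keep dividing it by about three until the groups part. I must book six to seven weeks, or I could miss the rebound.

I'll add animals for human IgG staining of tumors at 24 to 72 hours, and collect blood for three weeks or more. Matching exposure in week one would settle little.

Then I'll pick on lasting control at low dose and on tolerability, remembering that even the winner may need a gentler payload. I can't assume weaker is better, since the evidence covers few antibodies. These groups will tell me whether it holds for our receptor.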